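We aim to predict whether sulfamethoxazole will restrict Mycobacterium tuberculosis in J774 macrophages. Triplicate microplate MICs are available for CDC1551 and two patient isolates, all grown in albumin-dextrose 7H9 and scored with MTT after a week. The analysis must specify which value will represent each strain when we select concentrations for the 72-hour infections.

We will first repeat every MIC with and without 1 µM vitamin B12, which 7H9 lacks and macrophages apparently deliver. In MetH-defective strains, including CDC1551, B12 shuts off the fallback methionine synthase MetE, presumably trapping folate and sharply lowering sulfonamide MICs. A third arm, containing B12 and 1 mM methionine, will test for mere starvation. MetH-intact H37Rv will run throughout, and each arm must grow without drug. After titrating B12 to a stable MIC, we will use that value for dose selection. Because the evidence is limited, macrophage colony counts will check each prediction.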